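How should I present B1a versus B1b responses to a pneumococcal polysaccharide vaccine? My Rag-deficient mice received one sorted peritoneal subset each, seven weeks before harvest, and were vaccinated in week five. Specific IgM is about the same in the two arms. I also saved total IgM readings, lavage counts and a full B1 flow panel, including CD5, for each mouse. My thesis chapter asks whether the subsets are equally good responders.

Most people would draw two bars, perhaps corrected for total B cell recovery, and call it a tie. However, B1a recipients can end up carrying plenty of B1b cells while B1b recipients stay largely unchanged. Both bars could then reflect the same responding subset. Support for this is limited and differs between labs, so test it in your animals.

Define B1 cells without CD5 (CD19-positive, CD43-positive, IgM-high, IgD-low and CD23-negative), then place the CD5 boundary using a staining control and wild-type cells. For both subsets in each mouse, calculate number = live lavage cells × fraction of live cells. Make those counts your first panel. If the arms stayed true to the sort, your bars are interpretable.

Next, show specific IgM against B1a number and against B1b number, colored by arm, with Spearman correlations. A B1b trend within both arms implicates CD5-negative cells, unless total B1 number predicts titers just as well. Use total IgM to confirm reconstitution. Avoid claiming that B1a cells converted, because distinguishing conversion from contaminant outgrowth takes congenic or allotype-marked donors.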